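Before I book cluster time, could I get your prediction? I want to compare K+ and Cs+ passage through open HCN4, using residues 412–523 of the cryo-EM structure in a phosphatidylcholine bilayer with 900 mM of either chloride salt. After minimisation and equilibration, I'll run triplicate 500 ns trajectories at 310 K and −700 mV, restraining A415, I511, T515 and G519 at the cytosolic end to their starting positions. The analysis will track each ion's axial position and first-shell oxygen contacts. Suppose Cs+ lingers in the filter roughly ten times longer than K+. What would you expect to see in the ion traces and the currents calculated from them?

The restraints should hold the gate open while leaving the filter mobile, so I'd expect the filter to set the rate. What I wonder is how many crossings you'll collect. HCN channels conduct only around 1 pS, which at 700 mV gives roughly 0.7 pA, or two ions per 500 ns. High salt and the strong field may raise that, so call it a handful of K+ crossings per run. If Cs+ stays ten times longer, its dwell time approaches or exceeds a whole trajectory. That contrast should be visible, but each crossing adds 0.32 pA to a run's current, so the Cs+ estimate will be very coarse.

I'd expect K+ traces to step inward between filter sites, exchanging some water oxygens for carbonyls, and give currents of roughly a picoampere or two. Cs+ traces should show long plateaus with persistent carbonyl contacts and often zero or one crossing per run. Its current should be much smaller, nominally about a tenth, though these runs won't pin down that ratio.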